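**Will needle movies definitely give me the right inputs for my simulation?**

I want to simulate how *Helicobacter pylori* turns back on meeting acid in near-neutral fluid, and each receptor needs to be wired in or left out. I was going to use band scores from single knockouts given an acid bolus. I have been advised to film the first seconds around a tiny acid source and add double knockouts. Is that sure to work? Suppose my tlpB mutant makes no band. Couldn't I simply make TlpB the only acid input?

**Best answer**

Yes, filming works for identifying the receptors needed for immediate escape near neutral pH. And no, don't make TlpB the only input. Cells without it form no band minutes after a bolus, but they flee a point source within seconds, and this holds across several strains. Your simulation would predict blindness in a mutant that escapes. The bolus probably overwhelms the buffer and acidifies the whole chamber before scoring, but the movies answer your question whatever the cause.

The doubles matter just as much. Every single receptor knockout flees, whereas losing TlpA and TlpD together abolishes escape. That pairing is established in strain PMSS1, so let your own panel supply the wiring for your strain.

1. Assemble wild type, nonchemotactic ΔcheW, the singles and the doubles, including ΔtlpA ΔtlpD.
2. Put 270 µl of motile culture inside a grease ring on a glass-bottom dish at 37°C. Use OD600 0.3 in Brucella broth with 10% fetal bovine serum, at about pH 6.7.
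3. Fill a Femtotip II with 100 mM HCl and start at 30 hPa, which delivers about 0.37 picoliters per minute.
4. Record phase contrast at 30 frames per second, from 4–10 seconds before insertion until 10–30 seconds after.
5. Count swimming tracks in six-frame blocks and divide by the pre-insertion count, using three to five movies per strain. Responders mostly empty the field in about 10 seconds.
6. Check that nonresponders can steer by delivering 50 mM HCl with 5 mM urea in urea-depleted medium. Wild type stops short of the tip, while acid-blind cells that retain the urea receptor TlpB approach with no clear zone.

Expect the singles to flee and ΔtlpA ΔtlpD to stay. With that result, wire in TlpA and TlpD as parallel inputs, either of which supports escape, and fit the model to the track counts.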